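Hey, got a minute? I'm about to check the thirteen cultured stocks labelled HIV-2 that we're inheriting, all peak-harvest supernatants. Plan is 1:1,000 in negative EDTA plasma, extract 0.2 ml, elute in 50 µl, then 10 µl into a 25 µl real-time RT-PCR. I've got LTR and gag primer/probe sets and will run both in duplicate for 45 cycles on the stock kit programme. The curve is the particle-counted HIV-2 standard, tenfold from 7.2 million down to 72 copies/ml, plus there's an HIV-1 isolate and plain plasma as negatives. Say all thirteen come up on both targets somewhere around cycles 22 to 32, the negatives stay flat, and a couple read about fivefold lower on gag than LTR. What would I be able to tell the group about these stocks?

Each reaction gets the equivalent of 40 µl of diluted plasma, so your bottom standard is about three copies per well and should appear somewhere in the upper 30s. The 1:1,000 dilution could only mislead you by making a weak stock look negative on the unoptimised programme, and you'd have no negative stocks. Even cycle 32 is roughly tens to a hundred copies per well, comfortably detectable, and peak harvests normally have plenty to spare.

Two separate targets coming up, with HIV-1 and plasma flat, makes the identification solid. A fivefold gap is only about 2.3 cycles, which fits a gag primer or probe mismatch in a virus this variable, so I'd use the LTR figure for those two.

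You could tell the group that all thirteen stocks contain HIV-2 RNA and are detected by both assays. Read each off the curve and multiply by 1,000 to give approximate RNA copies/ml of stock, spanning about three logs, and note that a couple read lower on gag.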